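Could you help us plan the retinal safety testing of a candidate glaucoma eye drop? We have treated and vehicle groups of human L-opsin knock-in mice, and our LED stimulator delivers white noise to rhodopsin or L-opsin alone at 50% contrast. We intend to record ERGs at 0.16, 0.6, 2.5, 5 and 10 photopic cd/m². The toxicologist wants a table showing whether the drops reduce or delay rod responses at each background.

Your table needs a waveform category ahead of its numerical columns. At your three brightest settings, rhodopsin stimulation may give a cone-like response of reversed sign, only a little smaller than the one L-opsin drives. Automatic scoring would read its trough near 40 ms as a late rod N1. If the groups reversed at different backgrounds, you could wrongly report that the drug slows rods.

Begin by recording both stimuli twice per background, holding mean chromaticity the same. Add a steady-light run to estimate noise. Derive impulse responses by cross-correlation with the excitation of the modulated pigment, and put the noise through the same calculation. Avoid LED drive signals as references, since some oppose the excitation.

Give the most care to classification. For every animal and level, display the rhodopsin trace alongside the noise, the response at 0.16 cd/m² and the negated L-opsin response for that level. Label it rod-shaped, inverted or unresolved. Rod-shaped traces dip near 32 ms and peak near 60 ms, whereas inverted ones start with a peak near 15 ms. Support the labels with signed correlations, because r² scores mirror images alike.

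Only rod-shaped traces belong in the amplitude and latency comparison. Set baseline from their first 6 ms, measure N1 and the late N2 trough from it, measure P1 from N1, and time everything from zero lag. Display inverted traces by treatment in another panel. Do not flip them, and do not enter zeros, which would imply lost function.

Finally, correlate the duplicate traces point by point, expecting the weakest agreement around 2.5 cd/m².

The reversal's mechanism is unproven and reports from other laboratories are inconsistent, so establish whether and where it occurs in your vehicle group first.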